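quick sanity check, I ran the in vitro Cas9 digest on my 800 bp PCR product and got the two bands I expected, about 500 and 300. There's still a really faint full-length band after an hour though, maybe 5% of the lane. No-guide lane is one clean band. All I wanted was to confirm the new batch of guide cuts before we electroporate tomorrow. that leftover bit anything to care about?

No, that's a good result, so go ahead tomorrow. About 95% cleavage into the expected sizes, with a clean no-guide lane, shows that the new batch is active and cutting in the right place.

A trace of full-length product is routine. Cas9 stays bound after cutting and is effectively single-turnover in a tube, and a few PCR molecules carry errors or are imperfectly annealed, so these digests often stop just short of completion. There's no need to repeat it or raise your RNP dose.

The percentage won't predict editing in cells, which also depends on delivery, chromatin and repair. Keep some unedited cells as your genotyping control, and if that amplicon is from the genomic target, the same primers should work nicely for Sanger sequencing and ICE or TIDE at 48 to 72 hours.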